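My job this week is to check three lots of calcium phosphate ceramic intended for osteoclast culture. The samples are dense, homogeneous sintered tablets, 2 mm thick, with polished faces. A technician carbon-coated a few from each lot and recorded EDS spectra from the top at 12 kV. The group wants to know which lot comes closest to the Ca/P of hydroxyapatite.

These spectra come from X-rays generated within roughly the top micrometer or so of whatever faces the beam. With a rough, layered anodized coating, that signal can give a misleadingly high Ca/P, and I would scan a polished cross-section instead. My tablets are already polished and have one composition all the way through, so there is no relief or buried layer to distort the reading.

I will take calcium over phosphorus in atomic percent from the technician's spectra, rank the lots by their means with spreads shown, and confirm the phase by routine diffraction.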